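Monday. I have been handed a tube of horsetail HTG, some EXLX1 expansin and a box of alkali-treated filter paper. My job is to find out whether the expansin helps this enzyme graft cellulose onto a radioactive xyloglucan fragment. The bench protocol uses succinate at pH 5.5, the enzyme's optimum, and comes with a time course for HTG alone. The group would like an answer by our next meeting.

Counts arise when HTG reaches cellulose chains and attaches label, and how much expansin assists depends on pH. Its help can disappear at 5.5 while being strongest near 4.5, so the bench protocol could give me a false negative. I'll run triplicates with and without EXLX1 at pH 4.5, 5.5, 6.0 and 6.8, keeping incorporation linear. After subtracting inactivated-enzyme blanks, I'll report each rate ratio and difference, since small baselines exaggerate ratios. The evidence for that peak is thin, so I'll let my own series locate it.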